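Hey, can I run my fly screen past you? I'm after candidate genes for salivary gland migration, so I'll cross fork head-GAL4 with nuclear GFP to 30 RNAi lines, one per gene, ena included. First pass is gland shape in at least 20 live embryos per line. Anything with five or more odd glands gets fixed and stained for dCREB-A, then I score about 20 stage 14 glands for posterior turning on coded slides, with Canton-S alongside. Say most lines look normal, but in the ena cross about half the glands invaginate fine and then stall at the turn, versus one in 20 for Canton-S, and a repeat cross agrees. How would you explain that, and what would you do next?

The most likely explanation is that the gland cells need Ena to turn and migrate posteriorly, so I'd call ena a good hit and follow it up. Ena promotes actin filament elongation at cell protrusions, which fits a gland that gets inside normally but stalls when it has to crawl along the visceral mesoderm. Roughly ten in 20 versus one in 20, scored blind and reproduced in a second cross, is a convincing difference.

I did wonder whether the RNAi itself could be responsible. But if expressing double-stranded RNA, GAL4 or GFP were enough to stall glands, you'd see it across the panel, and most of your lines look normal with the same driver. Those crosses answer that better than Canton-S does. An off-target effect would require this particular hairpin to silence another gene needed for turning. That's possible with any single line, but it's much less likely than an effect on the intended target, which is already a motility regulator, and it wouldn't change which gene I pursued.

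Having only half the glands affected is unsurprising. Embryonic knockdown is usually partial, the hairpin has only a few hours to work, and maternal Ena protein persists. For the same reason, normal invagination doesn't mean Ena is dispensable for that earlier step, and the normal-looking lines don't exclude their genes.

Next I'd do the usual confirmation with a second, non-overlapping hairpin or an ena loss-of-function allele, and stain for Ena to see how far it drops in the gland. Rescue with an RNAi-resistant ena transgene under fork head-GAL4 would tie the defect firmly to the gene. Then I'd film the turn with a membrane or actin marker, looking at whether the distal tip cells make fewer or shorter protrusions, and check later stages to see whether the stalled glands ever catch up.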